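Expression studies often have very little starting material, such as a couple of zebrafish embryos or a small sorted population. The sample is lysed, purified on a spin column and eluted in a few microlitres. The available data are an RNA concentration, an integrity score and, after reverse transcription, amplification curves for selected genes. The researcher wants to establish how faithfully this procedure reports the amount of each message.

Every lysed cell releases its genome along with its RNA, and some fraction f of that DNA survives purification. Primers that recognise it add its signal to that of the cDNA, inflating expression.

Leave out reverse transcription, and only DNA is measured. If G genome equivalents would enter the reaction without removal, a target with n copies supplies nfG templates after removal. With doubling each cycle, Cq = constant − log2(nfG). Subtracting treated from untreated within one assay cancels everything but f, giving f ≈ 2^(Cq untreated − Cq treated).

When fG falls below about one, a single-copy assay often shows nothing, although a repeat with large n still amplifies. So test both targets on 2 ng of RNA, prepared with and without removal, beside no-template controls. A faint repeat signal alone indicates traces. If the gene also appears, add a heat-labile double-strand-specific DNase and retest.

Nothing here guarantees that an enzyme makes f small. RNeasy Plus Micro's column alone typically removes nearly everything, while RNAqueous Micro's DNase can leave DNA that outlasts a second digest. Default to the column, but verify at your input, since the evidence is narrow.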